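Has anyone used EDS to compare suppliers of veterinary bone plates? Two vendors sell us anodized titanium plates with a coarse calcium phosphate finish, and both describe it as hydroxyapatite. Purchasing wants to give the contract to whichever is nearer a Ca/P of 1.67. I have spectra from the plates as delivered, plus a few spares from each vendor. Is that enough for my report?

Sacrifice the spares before deciding. A coarse finish analyzed from above may show a ratio up to around 0.5 higher than it does in section, and unequal shifts could swap your vendors. Mount and polish perpendicular slices, then take at least three metal-to-resin line scans per vendor. Keep only the coating's outermost 2 µm, dropping holes and any titania-rich underlayer. Each scan's ratio is average calcium atomic percent over average phosphorus atomic percent. Evidence favoring sections is modest, so verify the hydroxyapatite claims by diffraction and list the as-delivered values alongside.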